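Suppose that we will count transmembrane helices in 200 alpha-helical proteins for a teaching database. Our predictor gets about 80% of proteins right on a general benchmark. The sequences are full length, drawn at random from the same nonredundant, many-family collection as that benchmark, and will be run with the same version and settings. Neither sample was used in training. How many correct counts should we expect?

We are using a rate from one set to forecast another. Such forecasts lean toward their source when the sets differ in something the method depends on. Vessel-tracing software trained on eye and chick membrane photographs, for instance, can overcount branches in skin images, possibly because the wide vessels are unfamiliar.

For helix counting, that danger arises within a single family, where similar sequences can repeat one error. A tool scoring 80% overall may find seven helices in only half of human G protein-coupled receptors. Labs report mixed results, so family surveys call for testing several predictors locally.

Our proteins, however, are a random sample of the benchmark's own population, with no large block of close relatives. Its rate therefore applies. Run the predictor as planned and expect about 160 correct counts, allowing for ordinary sampling variation.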